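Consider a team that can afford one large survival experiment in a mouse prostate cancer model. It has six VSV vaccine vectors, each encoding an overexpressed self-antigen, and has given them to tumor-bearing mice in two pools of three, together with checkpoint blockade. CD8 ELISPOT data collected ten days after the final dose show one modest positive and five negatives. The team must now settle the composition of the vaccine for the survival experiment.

The composition should be settled only after the antigens have been tested about 30 days beyond the final dose. Advancing the lone positive assumes that all responses have peaked by day 10. That is reasonable for antiviral T cells, but responses to an encoded self-antigen can enlarge over the following weeks. With each vector at one-third strength, any of the five negatives might still prove immunogenic.

First, allocate mice in advance to a day 30 harvest, with a day 10 group for comparison. Consult existing survival curves and begin treatment early enough for controls to reach the later date. Log every death, because stronger responders tend to survive and raise the average.

Second, give all candidates the same dose per vector. For each date, include an irrelevant-antigen vector group with matching total dose and blockade, and a group given blockade only. Both matter, since blockade can expand antitumor cells unaided, whereas vector without tumor antigen can suppress them.

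Third, assay purified CD8 cells against the prostate tumor line, an unrelated line, each candidate's peptides, and a VSV peptide. Retain the original plating density and add a lower one in case the late wells are crowded.

Fourth, compute net spots per million as (stimulated spots − unstimulated spots) × 10^6 / CD8 cells plated. Shortlist candidates that exceed vector controls from the same harvest, checking that the rise is specific to the encoded antigen. Give pooled negatives an individual test at full dose on the same schedule before removing them.

Finally, test the resulting vaccine against blockade alone in the survival experiment. An immunogenic antigen may merely preserve the benefit of blockade without adding to it.

Support for the late rise is slim, and neither its peak nor its size can be predicted for a new model. If counts are equivocal but higher than on day 10, sample again later before fixing the composition.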